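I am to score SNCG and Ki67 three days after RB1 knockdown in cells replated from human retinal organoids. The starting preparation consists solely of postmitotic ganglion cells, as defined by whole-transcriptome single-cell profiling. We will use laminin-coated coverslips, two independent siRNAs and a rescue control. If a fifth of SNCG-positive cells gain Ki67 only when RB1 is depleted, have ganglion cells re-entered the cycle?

Off-target knockdown comes to mind first, but the second siRNA and the rescue cover that. I am also naming cells by one protein after changing their state, which misleads whenever another population present can display it. In intact RB1-null organoids, proliferating cone precursors express SNCG, and their divisions get attributed to ganglion cells unless a cone marker is read in the same cell.

For that to happen on my coverslips, there would have to be cone precursors, or progenitors to make them. This preparation has neither, and its identity rests on many genes, independently of my stain. Nor could a trace of undetected cells grow to a fifth of the culture in three days.

I'll score SNCG and Ki67 in the ordinary way, and read that result as cell-cycle re-entry by ganglion cells.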